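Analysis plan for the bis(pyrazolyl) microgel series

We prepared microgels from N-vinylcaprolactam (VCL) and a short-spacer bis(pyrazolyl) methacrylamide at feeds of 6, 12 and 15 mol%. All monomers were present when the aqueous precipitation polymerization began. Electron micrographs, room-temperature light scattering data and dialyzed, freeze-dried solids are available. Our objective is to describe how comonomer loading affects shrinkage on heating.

Composition will be determined before swelling is interpreted, since this fast, hydrophobic comonomer can exclude VCL instead of gaining a VCL shell. At the highest feed, even uniform spheres may be essentially all comonomer and unresponsive.

We will quantify comonomer in weighed solids by proton NMR against an internal standard, estimate VCL from the remaining mass, and compare diameters at 20 and 50 °C. Shrinkage will be reported against measured composition. Enriched formulations will be remade with a long-spacer methacrylate or, as a partial remedy, with comonomer added three minutes after initiation, and then reassayed.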